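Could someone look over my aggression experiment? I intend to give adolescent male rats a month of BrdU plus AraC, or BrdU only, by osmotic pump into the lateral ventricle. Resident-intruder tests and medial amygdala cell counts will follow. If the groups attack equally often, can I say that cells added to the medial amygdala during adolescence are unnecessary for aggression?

That conclusion could dismiss cells that you never removed. AraC given by this route leaves rat medial amygdala counts about unchanged, and your pumped BrdU will label too few cells there to reveal the failure. Deliver the BrdU by daily intraperitoneal injection instead. Pilot your exact regimen in a few AraC and vehicle males, counting both the amygdala and a periventricular positive control. If only the control drops, try local infusion and check again. Make no claim about aggression until you have shown a reduction in the amygdala.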